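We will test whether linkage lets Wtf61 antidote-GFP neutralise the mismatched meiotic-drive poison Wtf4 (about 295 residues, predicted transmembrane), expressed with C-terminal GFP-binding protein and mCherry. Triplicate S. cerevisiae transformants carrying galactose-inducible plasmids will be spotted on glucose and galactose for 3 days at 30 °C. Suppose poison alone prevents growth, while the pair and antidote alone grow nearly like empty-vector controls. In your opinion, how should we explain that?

The poison begins as a plasmid-borne gene, so the first way to lose toxicity is to make less of it. A second galactose-inducible promoter could compete for transcription factors, or cells could shed the poison plasmid. However, moving from no growth to nearly normal growth would probably require a large drop in expression, whereas promoter competition is usually modest. With selection for both plasmids, cells that lose one cannot keep growing, and rare mutants would give scattered colonies instead of uniform spots.

After translation, the poison must fold and associate with membranes while carrying tags about as large as itself. These could inactivate it or obstruct neutralisation, but the results answer both concerns. The tagged poison prevents growth, so it is active, and that same fusion is rescued by the tagged antidote. Healthy growth with antidote alone also shows that this construct imposes little burden.

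Once GFP-binding protein captures GFP, the poison could be carried towards the vacuole with the antidote, held in harmless assemblies or degraded. Alternatively, bound GFP alone might obstruct it, or Wtf61 might recognise it without a tether. Neither is the leading explanation, because the poison already tolerates substantial bulk at that end, and Wtf antidotes generally protect only against closely matching poisons. Pairing the poison with free GFP, and separately with Wtf61 antidote lacking GFP, would directly test those possibilities, and both strains would be expected to fail on galactose.

The best explanation is that tethering substitutes for normal partner recognition and allows the Wtf61 antidote to neutralise Wtf4 poison under these conditions. Co-assembly followed by antidote-directed sequestration is the likeliest route, although growth alone does not reveal where the poison ends up. Imaging the existing mCherry and GFP tags would show whether it persists and relocates with the antidote.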